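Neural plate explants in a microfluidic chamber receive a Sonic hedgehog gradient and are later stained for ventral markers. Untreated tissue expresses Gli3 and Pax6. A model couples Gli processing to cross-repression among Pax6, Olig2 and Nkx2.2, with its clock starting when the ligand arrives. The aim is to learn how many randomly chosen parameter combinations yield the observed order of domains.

Each explant enters the chamber carrying repressors made beforehand. A protein obeying dR/dt = s − kR settles at s/k, but from zero it follows (s/k)(1 − exp(−kt)). Zeroing it thus invents a period of weak repression lasting roughly 1/k, during which ventral genes can lock on in the wrong place and disqualify workable parameters. To remove that period, set the derivatives of all previously expressed species to zero without ligand, and solve them together. Since s and k change between combinations, solve anew each time. Begin every cell there, then apply the gradient.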